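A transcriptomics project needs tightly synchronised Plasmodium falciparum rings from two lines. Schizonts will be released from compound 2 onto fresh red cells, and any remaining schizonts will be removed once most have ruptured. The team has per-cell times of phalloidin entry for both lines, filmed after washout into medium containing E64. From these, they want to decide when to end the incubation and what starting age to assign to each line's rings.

Both answers depend on when merozoites emerge, so begin with how that time arises. Let P be the time from washout to poration. Host rupture follows at R = P + g, where g is normally seconds. Poration is therefore a good stand-in for release.

The existing movies, however, record P + D, where D is any delay caused by E64. Using them assumes that the drug only blocks the last step, so that D = 0. In fact, it can also slow vacuole rupture and poration, with D about as large as P and considerable extra scatter. The incubation would then run too long, and the rings would be older than assigned.

Between lines A and B, the observed mean difference is (P_A − P_B) + (D_A − D_B). The second term need not vanish, because the lines may differ in a pathway involving E64's target. Nor is D known well enough to subtract. It follows that R must be measured without E64.

1. Hold both lines in 1 µM compound 2 for the same period of 4–6 hours.
2. Wash into E64-free medium at 37°C and call that moment zero.
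3. Film from a fixed time within about 4.5 minutes until about 30 minutes, extending if ruptures continue.
4. Score host rupture, counting cells already burst as at or before the first frame. Report the fraction that never ruptures.
5. For each line, calculate F(t) as the number ruptured by time t divided by the total number that rupture.
6. End the incubation when F reaches the share you want, such as 0.9, plus a few minutes for invasion. Estimate typical ring age as the time elapsed since F reached 0.5.

Laboratories have had mixed results, so D may be small in your hands. Check by timing phalloidin entry in a separate E64 arm alongside the untreated cells, but build the schedule from the untreated curve.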